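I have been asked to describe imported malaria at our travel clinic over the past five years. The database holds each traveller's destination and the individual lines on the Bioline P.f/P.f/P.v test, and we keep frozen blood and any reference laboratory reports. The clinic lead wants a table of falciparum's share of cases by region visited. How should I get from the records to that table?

My instinct is to pool the HRP2 line (T1) and the falciparum pLDH line (T2). But some malariae and ovale infections give just T2 on this kit, so pooling could exaggerate falciparum for destinations where those species circulate. I can't call them all non-falciparum either, since falciparum sometimes looks the same.

First, I'll pull out every T2-only record and label it "malaria positive, species unresolved". Dark lines go in too, because malariae can react strongly.

Second, and most important, I'll resolve them. I'll look for an expert smear reading or a PCR covering all four species, and send frozen blood where neither exists.

Third, I need to know how our own lots behave, as laboratories haven't all seen the same thing. I'll find about ten PCR-confirmed infections with only malariae or only ovale and tabulate their lines. I must search the PCR reports for these, since starting from positive cassettes would miss infections that gave no line. Known falciparum and uninfected samples have to read correctly too.

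Fourth, I'll interpret that panel. A single lone T2 means each such record needs its own confirmation. If there are none, as many as three in ten could still react, so I'd want PCR to show falciparum in a run of our T2-only travellers before assigning the remainder.

Fifth, I'll pass any ovale identifications to the clinicians for a review of relapse prevention. Only confirmed falciparum is a candidate for hrp2/3 deletion testing. New patients should still get immediate falciparum cover while their species is being established.

I don't know that setting records aside will improve the totals. If I never resolve them, I'll undercount falciparum from places where deletions are common. So each region gets a visible unresolved column, and I'll request the frozen samples before calculating any shares.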